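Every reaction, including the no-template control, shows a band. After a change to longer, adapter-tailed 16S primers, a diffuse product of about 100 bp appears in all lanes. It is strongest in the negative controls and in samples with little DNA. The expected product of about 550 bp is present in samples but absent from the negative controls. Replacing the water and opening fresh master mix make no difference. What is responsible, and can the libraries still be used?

This is almost certainly primer dimer, and the libraries should be usable after clean-up. Two adapter-tailed primers make a product of about 100 bp, which forms most readily when there is little template to compete. Contaminating bacterial DNA would give the 550 bp band in your negatives.

Leftover primer can also look like a low, diffuse band. To distinguish them, run uncycled reaction mix beside the no-template control on a 2% gel. Dimer will appear only after cycling.

Remove it before indexing, because it carries the adapter tails and short products cluster preferentially on the flow cell:

1. Clean each reaction with AMPure XP or equivalent beads at 0.8 volumes. Measure the actual reaction volume first, as evaporation raises the ratio and retains more dimer.
2. Check a few weak samples and a negative on a TapeStation, Bioanalyzer or gel. If dimer remains, repeat at 0.7 to 0.8 volumes, accepting some loss of yield.
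3. Index, clean again and check the pool. Surviving dimer will now be roughly 170 bp. If the libraries are already indexed, the same bead treatment applies.
4. If it persists, gel-purify the target band from the pool.

Quantify after clean-up, since dimer inflates both Qubit and qPCR readings and would leave your weakest samples under-represented. Sequence the negatives too, as an invisible band does not exclude low-level contamination.

For the next PCR, use a hot-start polymerase, set up on ice and try 0.1 to 0.2 µM of each primer. Test an annealing gradient of about 52 to 62 °C with a weak sample and a negative, basing your choice on the 16S-binding portion of the primers. Add more template where possible, and keep to 25 to 30 cycles.

If very weak samples still yield mostly dimer, amplify with your old untailed primers, clean up, then add the tails in five to eight further cycles. Treat all samples you intend to compare the same way.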